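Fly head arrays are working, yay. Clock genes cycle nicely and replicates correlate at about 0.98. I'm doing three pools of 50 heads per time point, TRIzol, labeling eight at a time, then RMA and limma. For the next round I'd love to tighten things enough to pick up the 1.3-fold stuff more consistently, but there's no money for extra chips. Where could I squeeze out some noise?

With correlations of 0.98, nothing needs fixing, and your best remaining gain is probably the labeling batches. Make each batch one complete replicate of the time course, if it fits in eight, and include batch in the limma model. Otherwise, spread time points evenly across overlapping batches. Extract the same way, with equal RNA inputs and one kit lot.

Next I'd tighten the flies. Use one sex, a two-day age window, controlled rearing density and at least three days of entrainment. Freeze within a few minutes of the target time, using dim red light for dark points. Keep everything frozen while sieving and pick out stray body parts. Going to 100 heads is nearly free, though the gain is modest, and a column cleanup after TRIzol makes labeling more even.

You can try the analysis changes on your current data. Drop unexpressed probe sets, add arrayWeights, and use eBayes with trend=TRUE and robust=TRUE. For rhythms, fit 24-hour sine and cosine terms and test them jointly, which is much more powerful than comparing time points pairwise.

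RMA can also leave enough intensity-dependent skew to blur 1.3-fold changes, so check each array's MA plot against the trimmed mean of all arrays. If any bend, fit each array a lowess curve through the same 5,000 probe sets with the steadiest ranks, subtract it from all its values, and confirm that replicate variance falls.

If the next round repeats the same conditions, analyze both together with round as a factor. Going from three to six pools cuts standard errors by about 30%, probably more than any bench tweak will.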